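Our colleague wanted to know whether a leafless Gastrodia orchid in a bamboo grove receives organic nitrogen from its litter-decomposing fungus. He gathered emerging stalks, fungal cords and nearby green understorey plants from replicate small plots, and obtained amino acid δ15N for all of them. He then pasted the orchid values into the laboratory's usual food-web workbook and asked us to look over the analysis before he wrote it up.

The natural first move is the one his workbook makes, calculating TP = (Glu − Phe + 8.4)/7.6 + 1 from glutamic acid and phenylalanine. One would expect 3 or more for something feeding on a fungus. Yet such orchids tend to come out near or below 1, because their Phe is lifted on the order of 10–20‰ over the fungal value while their Glu is almost unaltered. The workbook therefore cannot distinguish fungal feeding from autotrophy.

We recommend reanalysis with the samples he left out. Treating each amino acid on its own, he should express the stalks relative to the understorey mean of their plot, and then relative to the cords, by simple subtraction. Uptake is supported if both amino acids exceed the understorey well beyond its variation and Phe leads Glu in the comparison with the cords.

Direct plant–fungus evidence remains scant, so he should verify that the cords give a TP near 2–3 and consult bulk isotopes and nitrogen concentration. Claiming demonstrated transfer would require isotope labelling.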